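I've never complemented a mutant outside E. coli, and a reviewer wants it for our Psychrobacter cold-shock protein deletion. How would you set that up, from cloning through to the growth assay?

I'd put the gene back under its own promoter on a shuttle plasmid and deliver it by conjugation. Use any vector already proven in your strain, or start with one carrying a native Psychrobacter replicon, such as pPS-BR, with a marker your mutant doesn't carry. The usual broad-host-range choice, pBBR1MCS-2, can fail to replicate in Psychrobacter. This varies between labs and strains, so if you have it or an RSF1010 derivative, test them alongside. Before cloning, mate the empty vectors into your mutant and check that you can recover intact plasmid.

Amplify the coding sequence with about 300 to 500 bp upstream and its terminator, leaving it untagged. Keep the whole 5′ untranslated region, because it often controls cold induction. Clone into the vector that worked, and sequence the insert.

For the donor, I'd use WM3064, which needs 0.3 mM diaminopimelic acid (DAP) and so is easy to remove. Wash log-phase donor and recipient, mix 1:1, and spot on LB with DAP for 24 hours at about 25 °C, or cooler if your strain requires it. Plate without DAP on your vector's antibiotic (for kanamycin, typically 25 to 50 µg/mL after checking sensitivity), and allow up to a week at a temperature where the mutant grows well. Restreak twice and confirm both plasmid and deletion by PCR, using primers outside the cloned region for the deletion.

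Compare wild type with empty vector, mutant with empty vector, and complemented mutant, using three independent transconjugants each. Grow precultures with selection at the permissive temperature, dilute log-phase cells to an OD600 of 0.05, and follow growth both there and under the exact cold conditions in your paper. Report lag and growth rate, and add tenfold spot dilutions for an easily read figure. Prechill the medium, and if you omit antibiotic, check plasmid retention at the end by plating with and without it.

Clear but partial rescue is usually acceptable. If there is none, check expression by RT-qPCR, since too much cold-shock protein can hurt as well as too little, and consider whether the deletion affects a downstream gene. For dosage trouble or an unstable plasmid, go to a single copy with mini-Tn7, or restore the locus by allelic exchange with a silent change to distinguish it from wild type.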